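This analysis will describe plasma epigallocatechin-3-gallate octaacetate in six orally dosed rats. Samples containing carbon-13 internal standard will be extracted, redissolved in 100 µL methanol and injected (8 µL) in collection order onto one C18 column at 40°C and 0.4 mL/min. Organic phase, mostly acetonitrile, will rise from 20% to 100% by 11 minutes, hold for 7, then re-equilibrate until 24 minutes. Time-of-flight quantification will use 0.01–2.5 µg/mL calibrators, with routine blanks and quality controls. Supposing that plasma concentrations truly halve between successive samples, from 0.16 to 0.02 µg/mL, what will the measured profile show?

Each run ends its gradient with seven minutes of full organic phase, about 2.8 mL, which should clear this ester from the column. Some could linger in the injector, but each sample in this series follows one only twice as concentrated. Even 1% carryover would therefore inflate a reading by only about 2%, and routine blanks would reveal anything substantial, including residue from the top calibrator. All four concentrations lie within the calibrated range, the lowest at twice its bottom limit. The profile should show approximately 0.16, 0.08, 0.04 and 0.02 µg/mL, within ordinary assay error, and will be read as a true halving between successive samples.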